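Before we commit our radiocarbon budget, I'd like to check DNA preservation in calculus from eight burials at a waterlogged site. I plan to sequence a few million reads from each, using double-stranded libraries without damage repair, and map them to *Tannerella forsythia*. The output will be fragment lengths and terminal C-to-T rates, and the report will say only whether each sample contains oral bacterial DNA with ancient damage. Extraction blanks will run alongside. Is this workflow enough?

Reads that map to *T. forsythia* in ancient calculus can come from other Tannerella species, including the widespread *Candidatus* Tannerella abscondita. That matters when someone names a species, places a strain on a tree, or interprets missing genes. Those claims call for assembly, clustering at 95% average nucleotide identity, and competitive mapping against the relatives.

Your report will say only whether oral bacterial DNA shows ancient damage. The relatives are oral bacteria from the same deposit, and their DNA decays by the same chemistry. Their reads are valid evidence for your question, so one reference will do.

1. Trim adapters, merge overlapping pairs, and discard fragments shorter than about 30 bases, which align unreliably. Leave the damaged ends intact, since they carry your signal.

2. Map with settings suitable for ancient DNA, so that terminal mismatches do not cause damaged reads to be rejected. Apply your normal mapping quality filter and remove duplicates.

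3. Confirm that reads are spread along the genome. A few piles in highly conserved regions would be poor evidence of oral DNA.

4. Plot fragment lengths and substitutions by position with mapDamage or DamageProfiler. With your libraries, look for short fragments, C-to-T changes rising towards the 5′ end, and G-to-A changes rising towards the 3′ end. The rise above the level in the middle of the read is what counts.

5. Process the blanks in the same way, and check that they contain no comparable population of mapped, damaged reads.

6. Record the number of reads behind each plot. If there are too few for a stable curve, mark the sample as inconclusive and sequence more before rejecting it.

Go ahead with the workflow as planned, and pass the samples that show short fragments, clear terminal damage and clean blanks.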